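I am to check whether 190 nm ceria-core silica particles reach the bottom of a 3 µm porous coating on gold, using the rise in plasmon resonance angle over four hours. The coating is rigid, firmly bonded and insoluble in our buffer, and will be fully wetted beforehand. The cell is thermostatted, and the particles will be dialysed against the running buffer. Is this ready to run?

A false shift from temperature or buffer mismatch is the obvious worry, but the thermostat and dialysis cover that.

I am also crediting the particles with a signal to which their host contributes. If a host thins out near the sensor, its loss can hide their arrival. That is probably why the angle under a biofilm can fall for about eight hours even as particles penetrate. There I would follow minimum reflectivity, trusting neither the early angle nor a faint waveguide feature that can disappear.

But such masking needs a film that can loosen. Mine cannot swell, lift or dissolve, so particles entering the bottom pores simply replace buffer and raise the refractive index. I will take a baseline, inject, and read the angle for four hours as planned.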